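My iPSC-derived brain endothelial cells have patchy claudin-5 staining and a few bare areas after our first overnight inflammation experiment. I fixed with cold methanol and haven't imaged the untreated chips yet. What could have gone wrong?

My best bet is a real cytokine effect, since TNF-α and IL-1β can disrupt claudin-5, and high doses, especially of TNF-α with IFN-γ, can kill cells. Image the untreated chips with identical settings before changing anything, because that comparison will tell you most.

If the controls have continuous junctions and full coverage, titrate the cytokines. Try your current dose alongside threefold and tenfold dilutions, at 6 hours and overnight. If these are serum-free EECM-BMEC-like cells given TNF-α, IL-1β and IFN-γ together, also include 1, 10 and 25 pg/mL each, since even 50 pg/mL can cause cell loss, though lines may differ. Choose the gentlest condition that raises ICAM-1 without cell loss. Condensed or fragmented nuclei around the gaps would support toxicity.

If the controls also have holes, suspect handling or poor attachment. Streaks or rolled edges near the ports suggest pipetting damage, while round gaps suggest bubbles. Exchange liquids slowly and keep the cells covered. For widespread lifting, use fresh coating and wait for full confluence before treating.

If the controls are confluent but stain patchily, look at fixation or junction maturity. Cold methanol suits claudin-5, but evaporates quickly in chips, so rehydrate with PBS before anything dries. Continuous VE-cadherin in the same areas would point to low claudin-5 expression or an antibody problem, which you can check in a plate well.

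Next time, photograph the same fields before treatment, before fixation and after staining to see exactly when cells disappear.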